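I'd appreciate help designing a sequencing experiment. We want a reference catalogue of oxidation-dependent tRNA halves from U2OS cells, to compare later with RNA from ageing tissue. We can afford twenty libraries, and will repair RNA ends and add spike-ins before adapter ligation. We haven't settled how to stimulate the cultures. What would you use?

A reference passes its label on to everything that later matches it. If the stimulus behind it works by some other mechanism, each match repeats the misattribution.

That is the risk with the conventional choice, arsenite. Its halves can form undiminished in the antioxidant N-acetylcysteine (NAC), so you might diagnose oxidation in tissue from a signature never shown to need it. Abundance depends on RNases leaving their inhibitor RNH1 and on oxidation inhibiting the RTCB ligase. Arsenite achieves only the first. Peroxide achieves only the second, and could leave your catalogue nearly empty.

Use 100 µM menadione for two hours, which achieves both and whose effect disappears with NAC. Prepare four replicates each of vehicle, 5 mM NAC, menadione, menadione plus NAC, and menadione plus a non-thiol antioxidant. That last group matters because NAC can react with menadione directly. This behaviour hasn't held in every lab, so before making libraries, check induction and rescue on a northern blot for 5′ tRNA-Gly-GCC. Then catalogue only the halves that rise with menadione and fall with both antioxidants.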